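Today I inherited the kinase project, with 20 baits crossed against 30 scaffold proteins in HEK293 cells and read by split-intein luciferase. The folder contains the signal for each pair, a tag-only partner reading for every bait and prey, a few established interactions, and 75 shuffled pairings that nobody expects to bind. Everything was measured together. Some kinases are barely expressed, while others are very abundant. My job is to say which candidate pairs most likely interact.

My reflex is to divide signal S by the tag-only product B × P, but that overcorrects if background grows less than proportionally. My abundant kinases would sink even when they bind. I will let the shuffled pairings tell me the actual slope by fitting log S = α + β·log(B × P) to them alone. Including candidates could absorb real binding into the line. Then I will rank by log S − α − β·log(B × P), highest first, and flag any candidate whose product falls outside the shuffled pairs' range.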